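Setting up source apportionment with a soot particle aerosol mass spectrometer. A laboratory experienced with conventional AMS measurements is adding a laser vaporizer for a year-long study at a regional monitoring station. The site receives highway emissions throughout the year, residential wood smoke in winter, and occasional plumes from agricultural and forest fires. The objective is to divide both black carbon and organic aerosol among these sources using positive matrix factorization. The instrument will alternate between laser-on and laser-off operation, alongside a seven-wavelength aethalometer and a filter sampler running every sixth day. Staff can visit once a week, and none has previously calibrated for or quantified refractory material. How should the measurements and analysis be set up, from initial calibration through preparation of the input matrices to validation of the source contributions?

I'd keep the tungsten vaporizer, use laser-off data for organic PMF, and apportion black carbon in a second, laser-on analysis. Alternate modes every minute or two, behind a PM2.5 cyclone and a dryer holding humidity below 40%.

Calibrate with ammonium nitrate and sulfate as usual, then with 300 nm Regal Black against a CPC, using measured particle mass or published effective density. Repeat monthly. Check flow, filter blanks, laser power and beam overlap weekly, since alignment drift mimics changing concentrations. Determine collection efficiency separately for each mode, and allow a month for practice.

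Build high-resolution data and error matrices at 15 to 30 minutes. Add C2+ to C4+ to the laser-on matrix, omitting C1+ because organics interfere, and calibrate on the same ions. Track C5+ and larger clusters separately, since fresh smoldering smoke can inflate them, probably through laser charring of organics. They can also be real soot, so check against filter EC. Downweight ions with signal-to-noise below 2, drop those below 0.2, and remove duplicated CO2-related ions. Explore three to eight factors by season, then run rolling ME-2 with bootstrapping, constraining traffic with a-values around 0.1 to 0.3 and smoke more loosely.

Validate traffic against NOx, smoke against filter levoglucosan, and totals against OC/EC. Compare with the aethalometer split, starting with exponents of 0.9 and 1.7. Radiocarbon on EC from 10 to 15 filters is the strongest independent check.

Residential smoke and fire plumes may share a factor, so separate them using timing, trajectories and satellite fire detections.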